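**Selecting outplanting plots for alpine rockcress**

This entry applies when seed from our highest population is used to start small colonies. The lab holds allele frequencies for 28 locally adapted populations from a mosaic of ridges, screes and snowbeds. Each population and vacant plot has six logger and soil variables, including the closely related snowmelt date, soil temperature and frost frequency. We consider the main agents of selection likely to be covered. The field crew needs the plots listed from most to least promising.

1. Standardize the six variables, and reuse those means and standard deviations for vacant plots, so that differences share units.
2. Retain all L SNPs passing quality and frequency filters, because selecting outliers offers no dependable gain. Set the latent factor count from a genetic PCA to account for structure.
3. **Fit six latent factor mixed models, each containing one variable.** This step matters most. Our 28 populations cannot reliably separate correlated effects in a joint model, whose noise can leave it less useful than environmental distance. Double-counting by individual models tends to do less damage, provided the drivers were measured.
4. Join the coefficients into an L × 6 matrix B, and compute each plot's geometric offset as dᵀBᵀBd/L, where d is plot minus source environment. Using the whole matrix preserves terms between variables.
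5. List plots from lowest offset upward. Report ranks, because offsets are not establishment probabilities.
6. Compare with squared Euclidean distance and a joint fit of environmental principal components covering about 95% of variance, then omit populations in turn. Flag disagreements, since separate fitting remains unproven outside simulations.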